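How far can a label's reputation travel? In flies, fluorescence released by loss of a repressor gene identifies mutant cells dependably in the developing wing. In the larval central brain, stem cells can silence the intact gene, probably epigenetically, so nonmutant lineages glow too.

A vector carrying the "neuronal" synapsin promoter can similarly light up sensory hair cells in the newborn gerbil cochlea, possibly because the local dose is high. The mechanisms differ, but in each case exclusivity belongs to the setting where it was tested.

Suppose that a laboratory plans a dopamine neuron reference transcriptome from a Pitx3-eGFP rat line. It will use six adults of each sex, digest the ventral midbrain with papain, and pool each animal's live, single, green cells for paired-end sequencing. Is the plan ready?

Identity here rests on one signal carried into a new species, where untested populations may share it. Like normal fly lineages or hair cells, any other green neurons would be accepted as targets, diluting dopamine transcripts and contributing their own.

In mice, Pitx3-eGFP also labels neurons low in the dopamine transporter Slc6a3, about half of them non-dopaminergic. Adult dissociation and sorting can raise this transporter-low group from roughly a tenth of labelled cells to a majority. In rats this is only a suspicion, but it calls for a pilot. Count GFP, TH and Slc6a3 overlap in age-matched sections, including the midline, and compare it with individually sequenced sorted cells. Build the reference from cells co-expressing Th, Slc18a2 and Slc6a3, weighting subtypes by their abundance in tissue.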